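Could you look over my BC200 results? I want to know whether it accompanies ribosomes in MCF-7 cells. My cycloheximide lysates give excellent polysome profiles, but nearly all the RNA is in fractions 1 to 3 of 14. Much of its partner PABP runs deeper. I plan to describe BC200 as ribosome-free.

Hold that conclusion, because labile complexes can fall apart while polysomes stay intact. Fix cells with about 2% formaldehyde for 10 minutes at room temperature, quench with glycine and sonicate in lysis buffer on ice. Fixed polysomes withstand this. Mild fixation may still lose BC200, and its best dose is uncertain, so compare 0, 0.5, 1, 2% and one higher concentration. Choose where its share at 40S and heavier levels off, or the highest dose that lyses efficiently, even if peaks broaden. Verify any association with an unfixed pulldown.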